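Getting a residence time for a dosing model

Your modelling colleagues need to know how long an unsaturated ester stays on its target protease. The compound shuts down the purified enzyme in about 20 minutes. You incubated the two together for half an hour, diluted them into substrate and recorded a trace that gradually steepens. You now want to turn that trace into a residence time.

A residence time taken straight from this trace could describe only a temporary complex. Mild Michael acceptors can block an enzyme quickly but take hours to bond permanently, so the model could predict recovery that never comes after prolonged exposure.

First preincubate 100 nM enzyme with 500 nM compound for both 1 and 12 hours, provided both survive that long. Include equally aged vehicle controls and reversible and irreversible standards. Dilute 100-fold into substrate at about five times Km. Fit product to P = vₛt + (vᵢ − vₛ)(1 − exp(−kt))/k, where vᵢ and vₛ are the starting and final rates, and divide vₛ by the matching control rate.

If this recovery is substantial and stable, supply 1/k as an approximate residence time, assuming little rebinding. If it falls towards zero, tell the modellers that the compound is provisionally a slow inactivator, and check for a stable adduct by native mass spectrometry. Twelve hours is only a starting point, so extend it if recovery is still dropping. State the preincubation time with any value.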